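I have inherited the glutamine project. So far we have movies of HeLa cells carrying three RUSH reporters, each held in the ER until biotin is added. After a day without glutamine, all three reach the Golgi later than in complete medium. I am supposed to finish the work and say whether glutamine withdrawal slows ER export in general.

I should add a cargo released by a different mechanism and an endogenous cargo needing no release. Our three reporters all require biotin uptake and unhooking, so slower release would delay every one of them even with normal export.

For the second mechanism I will use a secretory cargo fused to self-aggregating FKBP, dispersed with 50 µM of the ligand SLF. Each trigger goes into that condition's own medium. I will image every minute with a Golgi marker, scale Golgi intensity from baseline to peak, fit 1 − exp(−kt), and take ln(2)/k as the half-time.

For the endogenous cargo I will SNAP-tag ERGIC-53 at its locus, image every few seconds, and compare the initial brightening of new peripheral puncta. It recycles, so this is only a proxy.

Every assay needs fed, 2-hour and 24-hour cells, because export could slow and then recover while RUSH stays delayed. I will call the slowing general only if all three approaches agree. If RUSH alone slows, I will report a cargo- or assay-specific effect.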